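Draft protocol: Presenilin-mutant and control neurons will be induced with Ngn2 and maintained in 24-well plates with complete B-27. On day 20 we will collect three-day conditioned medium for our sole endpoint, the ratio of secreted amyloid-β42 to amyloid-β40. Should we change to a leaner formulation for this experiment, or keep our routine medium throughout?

Comments: Comparing genotypes in well-protected cells can fail when the difference emerges only under stress. That can happen to spare respiratory capacity in these neurons, probably through antioxidant buffering. Respiration studies therefore call for B-27 minus antioxidants from day 5, allowing until day 20 with Ngn2 alone or day 12 with miR-9/9* and miR-124, and checking both media because labs' findings diverge.

Your endpoint has no such dependence on stress. Presenilin is the catalytic subunit of the enzyme that releases amyloid-β, so the mutation acts on cleavage directly, and secretion can be measured in complete medium. Take the second option.

1. Keep all lines in complete B-27.
2. Feed with equal volumes on day 17.
3. Collect on day 20, measure both peptides and compare their ratios.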